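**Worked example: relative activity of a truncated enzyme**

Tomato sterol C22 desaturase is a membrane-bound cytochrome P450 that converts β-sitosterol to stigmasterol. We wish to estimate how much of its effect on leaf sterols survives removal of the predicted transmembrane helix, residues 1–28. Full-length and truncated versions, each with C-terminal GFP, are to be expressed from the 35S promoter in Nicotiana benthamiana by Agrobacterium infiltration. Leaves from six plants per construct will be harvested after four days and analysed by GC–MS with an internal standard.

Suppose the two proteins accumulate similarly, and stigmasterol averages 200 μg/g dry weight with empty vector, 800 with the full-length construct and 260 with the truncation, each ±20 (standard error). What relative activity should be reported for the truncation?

If this estimate turned out wrong despite similar protein levels, I would look first at the GFP, since accumulation says nothing about whether a fusion works normally. However, the full-length fusion quadruples stigmasterol, so it clearly reaches substrate and turns it over. Both constructs carry the same tag, at the opposite end from the anchor, and a shared penalty largely cancels. GFP would have to harm the truncation selectively and severalfold to change the picture, and nothing here suggests that.

The other unseen step is substrate supply. If the full-length enzyme depletes accessible sitosterol, its effect plateaus and the ratio flatters the truncation. Your GC–MS traces will show any gross depletion. This would matter for comparing catalytic rates, but you are asking about the effect on leaf sterols, which you measure directly.

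Subtract the endogenous background and report (260 − 200)/(800 − 200), or about 10% of the full-length effect. The propagated standard error is about 4.5 percentage points, giving a rough 95% interval of 0–20%, so residual activity is not firmly established. Describe it as relative stigmasterol accumulation in leaves, which includes any loss of membrane targeting or reductase access caused by removing the helix.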